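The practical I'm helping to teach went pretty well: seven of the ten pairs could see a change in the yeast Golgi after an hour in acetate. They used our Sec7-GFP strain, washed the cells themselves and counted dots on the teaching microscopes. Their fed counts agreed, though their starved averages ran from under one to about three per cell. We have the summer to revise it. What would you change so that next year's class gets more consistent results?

I'd standardise the wash first. Agreement on fed counts suggests the strain and microscopes are fine for fed cells, whereas leftover glucose varies between pairs, and Sec7 localisation can respond to it within minutes.

1. Supply one log-phase culture at an OD600 of about 0.5. Specify three 1 ml washes in acetate medium, spinning for a minute at 3,000 g and removing the liquid by pipette.
2. Time the hour from the first wash, staggering starts to avoid microscope queues. Mount in the same acetate medium, using fresh tips and separate slides, and image within five minutes.
3. Define a dot with example pictures, since faint starved puncta are harder to call than bright fed ones. Have everyone score 30 cells with the same focusing rule, choosing them in brightfield to limit bleaching and bias.
4. Provide a demonstrator-starved sample, which also rescues anyone who loses their pellet.

Over the summer, have a few novices count both that reference sample and their own preparations. If only their own disagree, it's the handling. If both do, give them identical images to separate scoring from microscope differences. Should some microscopes miss faint dots, use one camera station and count from the pictures.

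Check the marker too. Sec7 is a peripheral protein, so fading dots might mean it's leaving the starved Golgi. Compare it with an integral membrane marker, Drs2-3xGFP or GFP-Tlg2, which should give fewer, larger dots in acetate, and switch if that's easier to count on your microscopes.

If time allows, finish by adding glucose back to 2%, as returning dots show that the cells were alive and unbleached.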